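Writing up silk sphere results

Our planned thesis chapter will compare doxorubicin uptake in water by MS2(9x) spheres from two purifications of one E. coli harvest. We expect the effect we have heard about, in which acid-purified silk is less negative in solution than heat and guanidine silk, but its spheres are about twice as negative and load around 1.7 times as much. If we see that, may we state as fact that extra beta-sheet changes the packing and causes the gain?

Present altered packing as the likely explanation, without calling it established.

1. State charge and uptake measured on finished spheres plainly, because those are observations.
2. Credit the whole route, because lysis, DNase treatment, precipitation and chromatography also differ.
3. Check the acid stock by A260/A280 or a dye, because it receives no DNase and nucleic acid would add charge and bind doxorubicin.
4. If it is contaminated, try nuclease, remove the fragments and remeasure, since the gain might disappear.

Write "probably reflects altered packing" only alongside the nucleic acid alternative and your test result.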